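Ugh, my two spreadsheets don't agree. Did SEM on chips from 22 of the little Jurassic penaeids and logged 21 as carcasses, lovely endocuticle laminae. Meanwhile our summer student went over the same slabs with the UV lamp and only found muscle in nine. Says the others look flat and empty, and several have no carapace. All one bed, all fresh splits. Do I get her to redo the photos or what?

No, hold off on the photos. Both sets of observations are probably right, and the likely error is the carcass label. Flat, empty prawns with missing carapaces, in a bed that preserves muscle, sound like moults. Thick-shelled lobsters may lose their inner laminae before shedding, but thin-shelled prawns can keep even the finest, so laminae alone don't justify even "probable carcass".

1. Rename your column "laminae present" and match the sheets by specimen number. The nine with muscle are carcasses, assuming the glow is fibrous fill, since cuticle glows too.
2. Go through the other 13 together under a binocular microscope with low-angle light, including counterparts. An articulated, empty abdomen with a displaced or missing carapace suggests a moult, given quiet water and rapid covering. Gut contents indicate a carcass whose muscle decayed, while general scattering could be either.
3. Keep your SEM images for describing the cuticle, but leave laminae and thickness out of the scoring. Chips break unevenly, and thickness varies with body region and size.
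4. Score each as carcass, probable moult (well exposed but lacking muscle) or indeterminate, noting the evidence. If an ambiguous one matters, check a broken abdominal edge by SEM and EDS for phosphatic fibres, which UV can miss beneath cuticle.

Only reshoot if you find muscle she missed, or if her settings varied, and then put one of the nine in frame as a control. Do tell her that noting the carapaces was a good catch.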